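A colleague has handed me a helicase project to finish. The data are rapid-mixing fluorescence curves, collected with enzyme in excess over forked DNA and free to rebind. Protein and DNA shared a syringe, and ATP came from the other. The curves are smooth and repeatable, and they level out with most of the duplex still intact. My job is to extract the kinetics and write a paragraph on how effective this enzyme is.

I'm tempted to write "poorly processive," but I have only seen one way of starting the reaction. Letting a helicase sit with ATP before it sees DNA can roughly double its plateau, even when it is already monomeric. That knowledge comes from one enzyme, with no settled mechanism, so I need my own comparison.

I'll repeat the original setup alongside one with protein, ATP and magnesium together and DNA in the opposite syringe. Each gets five minutes at 37 °C and ends at 100 nM protein, 2 nM fork, 2 mM ATP and 10 mM magnesium. Then I'll vary time and ATP, budgeting for early hydrolysis as basal kcat × syringe protein concentration × time.

Fitting one or two terms of the form A[1 − exp(−kt)] will give me rates and summed amplitudes to compare. I'll believe an increase only if an ATPase-dead mutant lacks it. Should the curves coincide, reannealing, inactivation and ATP depletion come next. Either way, my paragraph will describe multiple-turnover yields for a stated fork and mixing order.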